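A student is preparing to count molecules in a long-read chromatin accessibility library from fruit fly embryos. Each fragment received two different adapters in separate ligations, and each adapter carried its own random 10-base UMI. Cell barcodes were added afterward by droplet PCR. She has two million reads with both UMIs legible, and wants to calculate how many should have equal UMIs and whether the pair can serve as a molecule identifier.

The usual calculation treats the ends as independent random draws, and it fails if one end can be copied from the other. That happens in single-adapter Tn5 libraries whose UMIs arrive on droplet primers, probably because complementary ends fold together and the strand copies its own tag. Here the adapters differ, and each UMI was ligated separately before amplification. That copying route is absent, so independence applies.

With uniform bases, each position agrees with probability 1/4. All ten agree with probability 4^(−10), or about one in a million. Among N distinct molecules, the expected number of equal pairs is N × 4^(−10), which is about two if every read is a different molecule. Uneven base composition would raise this somewhat, and shuffling UMIs among reads gives an empirical baseline.

Together, the UMIs offer 4^20, or about a trillion, identifiers. She should orient each read by its adapters, join the UMIs, and group reads by cell, coordinates and joined identifier, allowing for sequencing errors. Neither end should be used to correct the other.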